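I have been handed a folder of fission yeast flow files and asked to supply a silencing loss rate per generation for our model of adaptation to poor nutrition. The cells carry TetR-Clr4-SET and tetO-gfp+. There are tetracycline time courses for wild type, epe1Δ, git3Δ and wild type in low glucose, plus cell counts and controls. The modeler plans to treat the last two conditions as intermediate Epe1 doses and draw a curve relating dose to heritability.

That curve assumes that all four cultures lose the same starting state. I doubt they do. Reduced glucose signaling lowers Epe1, yet git3Δ and low glucose can both weaken this reporter's silencing before tetracycline, while epe1Δ starts silenced. The cause is unknown and the evidence is slim, so I need to see our own baselines before fitting anything.

First, I will fix an off gate at the 99th percentile of the GFP-negative control. I will overlay every untreated distribution on silenced wild-type and unsilenced controls.

Second, for matching baselines, I will calculate retention as final off fraction divided by initial off fraction. I will plot it by hours and by doublings from the counts, since slow growth in low glucose could pass for stability. Only these cultures can supply comparable rates.

Third, any shifted condition gets the entry "initial silencing defect, inheritance unresolved." It is tempting to scale every curve to start at one, but that would hide different chromatin behind a common intercept, and a small denominator would add noise. I must not enter zero memory either, because I have not shown that.

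Fourth, if I see a distinct off population, I can propose sorting it before release, checking H3K9 methylation by ChIP, and following it with and without tetracycline. That rate would describe only the subset. Late dark cells cannot stand in for it or be sequenced as memory cells.

Fifth, I will request an independent test of Epe1 function using ade6+ just outside the mating-type boundary, scored by colony color and RT-qPCR. I expect git3Δ to increase silencing there, though less than epe1Δ. Six hours in 0.1% glucose with 3% glycerol should roughly halve wild-type expression and barely affect git3Δ.

Finally, epe1Δ git3Δ should resemble epe1Δ at the boundary, and cgs1Δ should raise Epe1 and reduce spreading in git3Δ. I need protein measurements, since mRNA will miss the change. Even then, spreading gives the modeler no inheritance rate.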